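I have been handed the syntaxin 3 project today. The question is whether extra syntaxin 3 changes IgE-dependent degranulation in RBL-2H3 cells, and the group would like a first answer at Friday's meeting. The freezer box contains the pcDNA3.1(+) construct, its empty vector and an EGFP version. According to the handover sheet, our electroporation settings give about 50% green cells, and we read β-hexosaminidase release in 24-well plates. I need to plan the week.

What stands out is 50% efficiency paired with a whole-well readout. Half my signal would come from ordinary cells, so a true 30% change would appear as roughly 15%, which I could easily miss.

I cannot make stable lines by Friday. However, this backbone carries neomycin resistance, and just one day in G418 can bring electroporated RBL-2H3 cultures to almost 90% positive.

On Monday I will electroporate at least twice our normal cell number and leave the cells in complete medium. On Tuesday, at 24 hours, construct and empty-vector dishes both get 0.6 mg/ml G418. On Wednesday, at 48 hours, I will wash, replate equal live counts and add IgE. On Thursday I will measure the fraction of total enzyme released, with and without antigen.

This timing rests on a single lab's experience, so I will run EGFP dishes alongside for flow cytometry. The unselected positive fraction divided by the selected one estimates my yield, probably a little over half. If enrichment disappoints, I will titrate the drug over that same window before interpreting anything.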